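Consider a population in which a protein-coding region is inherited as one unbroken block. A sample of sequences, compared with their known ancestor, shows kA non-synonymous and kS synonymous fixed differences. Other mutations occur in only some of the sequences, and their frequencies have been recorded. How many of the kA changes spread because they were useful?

Neutral synonymous changes provide a clock. If f non-adaptive replacements fix per synonymous substitution, then kA = a + f × kS, where a counts adaptive ones. Estimating f from non-synonymous and synonymous polymorphism counts gives a = kA − kS × PA/(PS + 1).

Under complete linkage, f includes weakly deleterious passengers of sweeps. These surface at high derived frequencies, so truncating at 75% tends to understate f, and kS multiplies that error.

Therefore, count all unfixed variants from 15% upward when sweeps occur and the ratio below 15% clearly exceeds that at 15–75%. If competing beneficial mutations dominate instead, they inflate f, so retain 15–75%. Under background selection, either choice can underestimate a.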